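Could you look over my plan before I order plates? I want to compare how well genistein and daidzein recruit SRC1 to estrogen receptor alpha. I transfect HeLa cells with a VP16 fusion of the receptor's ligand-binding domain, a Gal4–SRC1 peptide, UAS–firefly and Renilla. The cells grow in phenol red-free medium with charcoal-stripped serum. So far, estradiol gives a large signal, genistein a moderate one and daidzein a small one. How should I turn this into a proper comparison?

The usual approach uses just two fusions and the reporters, and its flaw is that it can leave a receptor short of its dimer partner. That matters for FXR, which pairs with RXR. Without cotransfected RXR, real FXR agonists can appear unable to recruit a coactivator, even though Gal4 handles DNA binding.

Your receptor is estrogen receptor alpha, which forms homodimers and does not need RXR. Keep your plasmid mix and proceed normally.

1. Transfect replicate wells from one master mix, and include controls with empty VP16 vector to confirm that the response requires the receptor.
2. After 24 hours, add a dilution series of each isoflavone and of estradiol, keeping the solvent concentration equal to that in the vehicle wells.
3. Read both luciferases a day later. Divide firefly by Renilla for each well, then divide by the mean vehicle ratio.
4. Repeat on separate days, fit the curves, and compare half-maximal concentrations and plateaus.

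If daidzein remains weaker across the series, report it as the weaker recruiter of this peptide.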